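A single arginine at the edge of a polymerase loop touches the DNA being copied. Delete the loop using published boundaries and that residue goes too, crippling the enzyme. The loop seems vital, although restoring the arginine alone restores activity.

In immune cells, depleting Sec22b to interrupt delivery from the endoplasmic reticulum can also nearly eliminate certain endosomes, possibly by misrouting. These assist antigen presentation, so the delivery route may be overrated. Both interventions reach beyond their stated targets.

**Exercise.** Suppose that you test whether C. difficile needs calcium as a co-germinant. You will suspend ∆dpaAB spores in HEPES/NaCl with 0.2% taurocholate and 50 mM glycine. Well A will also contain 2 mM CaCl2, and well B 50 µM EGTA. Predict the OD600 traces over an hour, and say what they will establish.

**Solution.** Well B removes a whole component to examine one function, so any other function will be charged to the same account. The signal matches the loop or delivery route. Matching the arginine or endosomes is a need for low-micromolar calcium, probably as a cofactor. Expect A to fall and B to stay nearly flat, falsely suggesting an essential signal.

Add a well with no added calcium and no chelator, which keeps the trace background and should fall by about 10–15%. Investigate depletion separately with 0–50 µM EGTA. At the lowest largely blocking dose, compare no addition, EGTA, equimolar CaCl2, and both, looking for rescue by calcium that does not itself stimulate.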